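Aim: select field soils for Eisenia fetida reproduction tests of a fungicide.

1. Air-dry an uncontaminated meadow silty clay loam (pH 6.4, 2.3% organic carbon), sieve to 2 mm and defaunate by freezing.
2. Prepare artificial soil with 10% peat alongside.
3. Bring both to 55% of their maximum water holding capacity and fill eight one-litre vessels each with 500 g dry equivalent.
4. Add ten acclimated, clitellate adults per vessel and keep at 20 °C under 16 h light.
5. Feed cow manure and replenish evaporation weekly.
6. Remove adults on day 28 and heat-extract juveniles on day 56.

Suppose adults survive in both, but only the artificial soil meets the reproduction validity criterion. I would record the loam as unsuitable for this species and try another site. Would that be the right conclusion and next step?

A worm placed in this loam responds to how easily it can keep water in its body, breathe and burrow. I doubt that 55% of maximum holding capacity makes those things equal in the two soils. Peat and sand form a loose, moist matrix, whereas a fine mineral soil binds much of its water tightly. After drying and sieving, it can also turn sticky and poorly aerated when wetted. The same percentage could therefore leave the loam effectively too dry or too dense and wet, and I cannot tell which from the figures given.

Adults can survive either condition while laying fewer cocoons, and those cocoons must then develop for weeks without being able to move somewhere better. Weekly watering only restores the chosen moisture level. Good reproduction in artificial soil vouches for the animals, food and temperature, but it cannot show that the loam was appropriately wetted.

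I also wonder about chemistry. A pH of 6.4 is comfortable, and although 2.3% organic carbon is lean for a compost worm, manure supplies food. Rewetting dried, frozen soil releases a pulse of ammonium, but little becomes toxic free ammonia at this pH. None of these persuades me to alter the preparation.

Then I picture the juveniles during heat extraction. They must crawl out before the heat disables them, and compacted loam may trap more than artificial soil does. A low count could therefore partly reflect poor recovery.

I would record the loam as failing under these conditions and postpone changing sites, because I see a substantial risk of rejecting a usable soil. First, repeat it at several moisture levels, roughly 40 to 70% of capacity, omitting any that become waterlogged. Second, wet-sieve the extracted soil for missed juveniles and cocoons. I am fairly confident the present result cannot establish unsuitability, though unsure that adjusting moisture will rescue reproduction. If it stays low throughout, try another site.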